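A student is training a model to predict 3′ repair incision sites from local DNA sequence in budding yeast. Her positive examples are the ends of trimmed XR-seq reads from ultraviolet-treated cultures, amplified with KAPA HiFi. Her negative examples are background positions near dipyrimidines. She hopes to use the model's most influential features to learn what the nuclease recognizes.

1. Why is the usual approach, training on all ends and validating on held-out reads, insufficient?

Both sets can share an artifact. Fragments without a 3′ adapter can amplify when the primer binds insert bases resembling the adapter's start. Trimming removes these bases and shifts the endpoint toward the lesion. The model then earns a good score by recognizing adapter-like bases downstream.

2. How can she tell whether her labels are affected?

She should look up the three genomic bases following each read, in its own orientation. At each length, she divides the proportion matching the adapter's first three bases by the product of their background frequencies. Enrichment that is greatest among short reads suggests mispriming.

3. What should she change if she finds it?

She should remove all matching reads before training, regardless of length, because truncated and genuine sizes overlap. Their real endpoints cannot be reconstructed. She must also remove matching negatives, or the model will learn a false aversion to those bases. Any remaining adapter-like feature deserves suspicion.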